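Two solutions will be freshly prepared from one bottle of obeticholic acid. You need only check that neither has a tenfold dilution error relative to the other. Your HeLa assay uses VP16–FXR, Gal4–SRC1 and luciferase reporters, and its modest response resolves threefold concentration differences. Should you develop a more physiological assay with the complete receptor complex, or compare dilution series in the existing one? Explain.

The existing assay uses a receptor fragment without supplying its natural partner. Interactions deprived of such support often look weaker than they are. Indeed, without cotransfected RXR, FXR recruits SRC1 poorly in HeLa cells, and weaker bile acids can be wrongly classed as inactive.

That bias matters when one asks whether, or how strongly, a ligand recruits a coactivator. Here both solutions contain the same molecule, so any weakening applies equally. Equal concentrations will give matching curves, and a tenfold error will displace one curve tenfold, which this assay can resolve.

Use the existing assay unchanged. Run both dilution series on one plate from one transfection mix, express firefly/Renilla relative to vehicle, and check whether the rising parts of the curves coincide.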